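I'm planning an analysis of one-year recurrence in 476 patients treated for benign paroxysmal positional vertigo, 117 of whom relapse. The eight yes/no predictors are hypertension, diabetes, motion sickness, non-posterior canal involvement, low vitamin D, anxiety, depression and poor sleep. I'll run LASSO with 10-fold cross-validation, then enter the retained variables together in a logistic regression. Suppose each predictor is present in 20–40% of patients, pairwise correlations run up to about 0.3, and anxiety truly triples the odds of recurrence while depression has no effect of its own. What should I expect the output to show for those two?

I'll follow the anxiety effect from the patients to the final coefficient. At 30% prevalence, about 143 patients are anxious. An odds ratio of 3 with 117 relapses implies recurrence of roughly 41% among them and 18% among the rest. That is a log odds ratio of 1.1 with a standard error near 0.22, so I start with a strong signal.

Could it leak into depression through their correlation? At 0.3, about half of depressed patients are anxious, against a fifth of the others, giving depression a crude odds ratio of roughly 1.4. Once both enter the model, however, that borrowed association returns to anxiety. Even if all eight predictors correlated at 0.3, the variance inflation factor would be only about 1.3, widening standard errors by about 14%. I would need correlations nearer 0.8 to have serious trouble separating them, and roughly 15 events per predictor is adequate.

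Next the signal passes through LASSO, which shrinks it, but an effect four to five standard errors from zero will almost always survive. Shrinkage leaves a little of it unexplained, which can help depression slip in, particularly at the penalty that minimises cross-validated error. The unpenalised refit then restores anxiety's coefficient and removes that borrowing. Its intervals ignore the selection step, which matters little for anxiety but makes a borderline result for depression less trustworthy.

So I expect anxiety to be retained and clearly significant, with an adjusted odds ratio near 3 and a 95% interval of roughly 1.9 to 4.8. Depression will either be dropped, especially under the one-standard-error rule, or be retained with an odds ratio fairly near 1 and an interval that usually includes 1. It will occasionally reach significance by chance, but the analysis should distinguish the two correctly.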